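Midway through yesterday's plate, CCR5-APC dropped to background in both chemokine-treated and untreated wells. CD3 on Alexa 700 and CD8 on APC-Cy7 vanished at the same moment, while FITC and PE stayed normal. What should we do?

Your red laser is the likely culprit. APC, Alexa 700 and APC-Cy7 all depend on it, whereas FITC and PE don't. Losing all three together, including in untreated wells, rules out chemokine-driven CCR5 internalization as the explanation.

Run the daily QC beads before changing any settings, and compare the red channels with the last good report. If the signal is absent, check that the laser is enabled and reporting power, then restart the instrument and let it warm up fully. If it stays off, call the core manager or engineer. A laser that cuts out only when warm can pass morning QC, so repeat the beads after an hour or two.

The next possibility is a shift in laser delay, usually from a bubble, partial clog or sheath pressure change. Blue laser signals survive because that laser normally triggers acquisition. Check the sheath level and tank seal, purge the filter, prime and clean, then rerun QC to reset the delay. If this restores the beads, fluidics was probably responsible.

Also plot APC and scatter against time for the wells around the failure. A sudden loss with a steady event rate favours the laser, while a disturbed event rate favours fluidics. If the loss starts exactly at a row or column boundary and the beads pass, check whether those wells received a different antibody mix or acquisition settings. Rerunning one good well and one bad well will separate staining from instrument trouble.

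Exclude the affected wells, since compensation cannot recover the signal. Earlier wells are usable if their time plots are stable and their controls are intact. If you have fixed cells left, keep them cold and dark and reacquire the whole plate today, on another cytometer if necessary, with fresh compensation controls because APC-Cy7 degrades in storage. Otherwise, repeat the experiment, spreading treated and untreated wells across the plate and putting bead wells at both ends.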